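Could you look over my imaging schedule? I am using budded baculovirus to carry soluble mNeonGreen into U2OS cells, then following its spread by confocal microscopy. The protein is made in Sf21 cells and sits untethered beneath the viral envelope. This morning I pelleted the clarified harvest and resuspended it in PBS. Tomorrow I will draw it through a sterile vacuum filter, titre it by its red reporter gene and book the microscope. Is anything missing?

Cancel tomorrow's filtration. Filtering concentrated virus can severely weaken protein delivery while scarcely changing titre, so you could get red cells with little green to follow. Envelope shearing is the suspected cause, though it is unproven.

Aliquot today's suspension aseptically, culture a sample, and remake it if anything grows. For future harvests, put the dilute supernatant through 0.45 µm PVDF before pelleting, then use sterile technique throughout. Before booking a long session, image washed cells 4–8 hours after exposure. Green signal inside them is your evidence that the stock works.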